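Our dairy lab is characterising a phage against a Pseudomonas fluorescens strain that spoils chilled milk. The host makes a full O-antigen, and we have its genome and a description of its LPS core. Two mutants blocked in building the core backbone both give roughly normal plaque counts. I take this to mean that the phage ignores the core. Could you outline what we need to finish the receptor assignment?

Your priority is a mutant with an altered core and intact O-antigen. Cutting the backbone below the O-antigen attachment point strips off that coat, and newly accessible proteins may let a core-dependent phage infect anyway. This is known from one Salmonella phage, so treat it as a possibility to check.

1. Use your core description to choose and delete a gene that adds a side branch. Salmonella's waaB is the model, but your gene will differ. Build a complemented strain too.
2. Run silver-stained LPS gels, and proceed only if the branch mutant's ladder resembles the parent's.
3. Make an O-antigen-free control with a complete core. Divide backbone mutant titres by its titre, and divide the branch mutant's titre by the parent's. If this control resists infection, the backbone mutants are uninformative.
4. Assay binding on all strains, sensitive ones included. Start at 0.01 phage per cell for 20 minutes, pellet the cells, and calculate 1 − (supernatant titre / cell-free control titre).

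If losing the branch blocks infection and complementation restores it, the phage needs that sugar, whatever your earlier counts suggested.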